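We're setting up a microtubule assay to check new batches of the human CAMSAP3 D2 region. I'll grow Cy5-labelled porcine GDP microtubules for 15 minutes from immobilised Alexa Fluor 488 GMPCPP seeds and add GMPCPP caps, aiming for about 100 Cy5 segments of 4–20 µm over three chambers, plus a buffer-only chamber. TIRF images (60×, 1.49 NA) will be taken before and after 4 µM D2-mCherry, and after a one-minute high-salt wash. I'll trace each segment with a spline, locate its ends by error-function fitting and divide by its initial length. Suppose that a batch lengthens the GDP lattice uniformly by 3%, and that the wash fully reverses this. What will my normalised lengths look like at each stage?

A 3% expansion adds 120 nm to a 4 µm segment and 600 nm to a 20 µm segment, so end-location errors weigh more on short ones. With a rough uncertainty of 30 nm per end, the before-and-after ratio would scatter by about 1.5% at 4 µm and 0.3% at 20 µm. This widens the distribution without appreciably shifting it, and about 100 segments should fix the mean to roughly 0.1%.

A systematic end offset would not cancel perfectly, but the remainder is tiny: a constant 100 nm overestimate on a 4 µm segment turns 3% into 2.93%. Magnification cancels exactly.

Including already expanded GMPCPP lattice could dilute the response. However, the seeds carry a different label, and tracing only the Cy5 GDP segment excludes the caps too, provided they contain no Cy5. The caps also prevent growth or shrinkage from masquerading as a lattice change.

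The normalised lengths should therefore be 1.00 initially, by definition, about 1.03 with D2-mCherry, and about 1.00 after the wash. The buffer-only chamber should stay near 1.00 throughout. Short segments will scatter more, but around the same means.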